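Read hastily, a habitat model can say that a plant avoids forest, grassland and cropland alike. Its land cover scores, however, also record how well several source maps agree. Where the maps conflict, no class scores highly, and anything growing there appears to shun them all.

Unequal expression of the two X chromosomes invites a similar slip. It is taken to show that most cells use one copy, yet some samples are unbalanced on other chromosomes too, possibly through pooling or contamination. Both measurements absorb a quality of the source material and present it as biology.

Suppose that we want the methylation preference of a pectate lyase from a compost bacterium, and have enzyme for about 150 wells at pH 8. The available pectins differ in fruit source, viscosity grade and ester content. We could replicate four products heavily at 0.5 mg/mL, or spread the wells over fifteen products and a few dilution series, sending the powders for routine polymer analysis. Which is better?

With four products, each must represent one property while bringing along several others. Repetition measures their combined effect more precisely without dividing it up. Here viscosity grades hint at unequal chain lengths, which could enter the rate as map conflict enters cover scores or general imbalance enters the X ratio. Shorter pectins are associated with faster cleavage for several lyases, so one fragmented, highly esterified product could counterfeit a liking for methyl groups.

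Take the wider panel, because length can be a stronger predictor than methylation. Whereas unbalanced RNA samples are discarded, short pectins can stay once measured. Obtain number-average molecular weight, methylation and galacturonic acid content, and confirm that the first two aren't closely correlated. Regress rate on all three, standardised, adding squared methylation, and refit without each pectin in turn. Methylation also often shifts Km much more than Vmax, letting concentration erase or reverse a preference. Spend the remaining wells on three similarly long pectins near 0, 55 and 80% methylation, from 0.01 to 2 mg/mL.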